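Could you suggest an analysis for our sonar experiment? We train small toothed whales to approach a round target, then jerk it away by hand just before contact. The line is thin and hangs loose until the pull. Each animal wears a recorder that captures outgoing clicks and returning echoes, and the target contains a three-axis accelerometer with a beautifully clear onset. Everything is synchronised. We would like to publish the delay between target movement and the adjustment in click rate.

A delay counted from that clear onset could be about twice the real one. Your sensor detects the line coming taut and the target swinging round to face it, perhaps 100 ms before the range reverses, and the echo scarcely changes meanwhile. Integrating won't reliably rescue it, because tilt leaks gravity into the readings.

Make an echogram for each approach instead, placing successive echo envelopes side by side. Retain trials where the target draws a sharp V, and call its closest point zero. Aim for about 10 ms precision without agonising over the exact click.

For the half second on each side, find the fraction of click-interval changes that are increases per 50 ms bin. Generate chance levels by pairing trials randomly 1,000 times, transferring one's delay from buzz start to zero onto the other's buzz. Publish the earliest bin after zero that beats chance.

Alongside it, give pull strength as RMS acceleration over 500 ms from onset, after removing gravity. Inspect the echoes for earlier cues too. The apex comes slightly after the target starts travelling, so it can understate the delay.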